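Ask a microbiologist what changing tyrosine to phenylalanine does, and you'll hear that it just prevents phosphorylation. But in one bacterial kinase, the missing hydroxyl probably also helped hold subunits together. Polysaccharide production drops, and you conclude that it needs phosphorylation, when phosphorylation actually restrains it. One part had two jobs, and you counted only one.

Now try a problem from physiology.

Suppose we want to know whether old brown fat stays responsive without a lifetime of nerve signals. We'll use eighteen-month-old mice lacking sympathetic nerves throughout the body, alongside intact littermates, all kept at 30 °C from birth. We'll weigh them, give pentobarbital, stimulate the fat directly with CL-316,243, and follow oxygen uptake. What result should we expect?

Again we've removed a part with several jobs, so whatever fails will be pinned on the job we had in mind. The nerves are our hydroxyl. Signaling to fat is the phosphorylation, and supporting the circulation is the forgotten contact. Now add an anesthetic that weakens heartbeat and breathing. Expect a blunted response even if the fat is healthy, probably because these animals can't keep oxygen delivery up. We don't know what age adds, but we could easily announce a deterioration that isn't there.

The bacterial case reverses an effect, whereas ours exaggerates one, and we needn't build new strains. We should measure these mice awake. Give them ninety minutes to settle at 33 °C, then inject saline to see what handling alone does. When that subsides, inject one milligram per kilogram of the drug under the skin and record for three hours. If a gap remains, digest fresh brown fat and test its response in a respirometer before calling it defective.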